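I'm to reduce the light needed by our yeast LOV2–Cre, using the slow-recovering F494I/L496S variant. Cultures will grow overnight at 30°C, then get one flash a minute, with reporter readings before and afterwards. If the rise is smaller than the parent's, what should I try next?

I'd be counting on an edit to touch only one function, although functions that share parts tend to fail together. Mutating a bacterial small RNA to break one target contact can likewise break a second.

My second casualty could be the dark cage, perhaps through a loosened fold. Overnight excision would leave fewer cells to convert, and I'd misread the small rise as needing more light.

Recovery mutations can make LOV2 fusions leak, so that's my first guess, though labs report mixed results. I'll check age-matched unlit cultures of variant and parent, measure the ceiling, and calculate (light − dark)/(ceiling − dark). If it leaks, I'll screen several replacements, lit and unlit. Then I'll vary flash spacing for the tight, responsive ones, whose lifetimes may shift much less than isolated LOV2 suggests.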